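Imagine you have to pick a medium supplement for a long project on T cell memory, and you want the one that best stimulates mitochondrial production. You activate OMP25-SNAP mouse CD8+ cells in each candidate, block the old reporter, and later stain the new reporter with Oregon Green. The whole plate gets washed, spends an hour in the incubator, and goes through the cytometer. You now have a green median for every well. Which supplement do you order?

You can't tell yet. A well can be bright because its cells made more protein or because they kept more label. During that hour, some cells were feeding labeled mitochondria to their lysosomes. A supplement that merely slowed autophagy could top your ranking. And yes, every well waited equally long, but an equal wait costs a fast-clearing cell more.

So run the plate again and split it as soon as labeling ends. Wash cold two or three times, put one portion on ice, and read it right away. Make sure it stands well above tag-negative and freshly blocked cells, because free dye may linger. Subtract the tag-negative median and rank on that number, comparing cells of matching division number and old-label intensity if you have those stains. Earlier turnover still affects it, but it is your best estimate of production.

Put the other portions at 37°C, with 20 nM bafilomycin A or vehicle. Read at 30, 60 and 120 minutes, and divide each background-corrected signal by its starting value. If your favorite pulls ahead only during this chase, and bafilomycin narrows its lead, you were about to buy slower clearance.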